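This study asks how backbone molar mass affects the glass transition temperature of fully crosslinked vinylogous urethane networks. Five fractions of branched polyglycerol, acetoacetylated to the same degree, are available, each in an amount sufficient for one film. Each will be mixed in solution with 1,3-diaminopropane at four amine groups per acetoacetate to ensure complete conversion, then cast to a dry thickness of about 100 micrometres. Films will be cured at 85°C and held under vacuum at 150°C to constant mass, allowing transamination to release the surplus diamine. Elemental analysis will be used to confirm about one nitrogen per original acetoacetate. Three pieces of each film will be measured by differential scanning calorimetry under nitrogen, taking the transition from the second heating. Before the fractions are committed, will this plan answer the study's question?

With only one film per fraction, I need the cure to give the same chemistry five times. Equal acetoacetylation removes one obvious confounder. Thin films held under vacuum should lose solvent and water, and the second heating will reduce differences in thermal history. Three pieces will tell me only about variation within a film, which limits how small a trend I can trust but does not defeat the comparison.

The surplus amine concerns me more. At four amine groups per acetoacetate, most sites will initially carry a diamine attached by one end. To reach a full network, those pendant amines must attack other sites and release diamine. Transamination does that, but is it the only reaction available? With a three-carbon spacer, the free amine can also reach the carbon bearing its own attached nitrogen and close a six-membered ring. On strong heating, that cyclic aminal can plausibly fragment into a small cyclic amidine, leaving a plain acetate on the backbone. The site could then never crosslink. Excess amine can also attack esters and leave hydroxyl groups. Vacuum would help drive any such loss of volatile products.

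Constant mass would not distinguish these routes from the intended cure. Nitrogen analysis would expose extensive cleavage, but only after the fractions were spent. It could also pass a defective film, since a cleaved site with no nitrogen and a pendant site with two average to the expected one. My transition temperatures would then reflect lost crosslinks and dangling groups as well as molar mass, with no assurance that the damage was equal across films.

I cannot predict how much cleavage would occur, but the excess creates the vulnerable intermediate at nearly every site, so I would not commit the fractions to this plan. I will use close to one amine group per acetoacetate, letting it react in a closed vessel before casting. First I will run that cure on expendable acetoacetylated polyglycerol and check by solid-state carbon NMR that vinylogous urethane forms without appreciable acetate.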